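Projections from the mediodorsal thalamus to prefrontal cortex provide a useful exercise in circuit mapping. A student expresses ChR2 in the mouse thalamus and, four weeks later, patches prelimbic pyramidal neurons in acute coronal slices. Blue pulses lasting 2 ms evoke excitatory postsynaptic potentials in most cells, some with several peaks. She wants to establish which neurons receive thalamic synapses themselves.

Block spikes with 1 µM tetrodotoxin (TTX) in the bath, then add about 100 µM 4-aminopyridine (4-AP) and repeat the flashes. Responses that return are monosynaptic, while those that stay absent indicate no detectable direct input. This recipe needs rethinking in living animals, where strong light sustains direct responses under 1 mM topical TTX alone and 4-AP becomes an avoidable convulsant. These recordings, however, are from slices. Here TTX ordinarily abolishes direct release too, and 4-AP lets terminals depolarize enough to restore it. The standard combination is therefore correct.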